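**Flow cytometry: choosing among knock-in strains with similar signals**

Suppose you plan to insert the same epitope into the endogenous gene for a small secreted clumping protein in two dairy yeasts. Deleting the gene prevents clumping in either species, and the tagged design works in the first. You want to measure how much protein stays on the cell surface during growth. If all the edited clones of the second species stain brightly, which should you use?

Test whether the tagged allele supplies clumping activity in the second species before choosing any clone. Put it back at the native locus of that species' deletion mutant, and assay about three independent lines beside an untagged replacement, the empty-vector mutant and the wild type. Keep the signal peptide, regulatory sequences and background identical.

**Why brightness misleads.** The cytometer counts accessible epitopes, and inactive fusions can reach the same compartment as native protein. Success in the first yeast is also insufficient, because a given tag at a given site can spare one ortholog and inactivate another. This is known in one pair of small secreted fungal proteins, so treat your knock-in as untested, even with its native promoter.

**If clumping is absent.** Compare tagged and untagged protein in the supernatant. Correct expression if the fusion is scarce. If secretion is similar, first try another epitope or insertion site and repeat the assay.

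**Which clone to use.** Run the time course with a line that clumps like the untagged replacement, and use that untagged strain to set the background gate.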